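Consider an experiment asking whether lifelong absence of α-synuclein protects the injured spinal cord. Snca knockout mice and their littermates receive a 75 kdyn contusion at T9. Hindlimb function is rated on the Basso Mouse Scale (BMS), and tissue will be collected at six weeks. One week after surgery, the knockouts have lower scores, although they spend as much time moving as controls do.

Lower scores need not mean greater damage. Knockouts can trail by roughly two points despite better axon sparing, probably because injury exposes weak dopamine drive. On days 7 and 14, score both genotypes blind, inject the D1/D5 agonist SKF-81297 (1 mg/kg intraperitoneally), and rescore after 15 minutes. Compare the changes between genotypes. A transient gain only in knockouts, without increased activity, suggests that stepping circuits survive but lack drive. Evidence for this test is limited, so include vehicle groups, and judge protection separately by histology.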